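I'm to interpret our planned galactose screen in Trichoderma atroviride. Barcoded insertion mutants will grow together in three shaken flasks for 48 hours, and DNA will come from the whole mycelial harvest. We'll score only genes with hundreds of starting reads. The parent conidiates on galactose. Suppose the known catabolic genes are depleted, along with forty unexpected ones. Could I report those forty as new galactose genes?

Low counts would be most people's first objection, but hundreds of starting reads make counting error a poor explanation for large drops. What bothers me is that the things competing never come apart. Abundance measures genotype only if individual good and bad fortune evens out, and growth as one joined body may preserve that fortune instead.

Here, chance differences among germlings probably get built into the fused mycelium. Whatever the mechanism, flask replicates of this species can correlate at about 0.1 while still recovering known pathways. So my positive controls wouldn't vouch for the forty, and I could be assigning functions to genes whose mutants were merely unlucky. They would be candidates at best.

I'll ask for the screen to be run on agar, with DNA taken from the next generation of conidia, where the evidence so far suggests correlations around 0.6. One batch of fresh spores will supply the reference, the 1% galactose plates and matched 1% glucose plates, harvested after about 84 hours at 28 °C. A general sporulation mutant should fall equally on both sugars, so I'll require depletion against glucose as well as the reference. After checking replicate agreement, I'll favour genes with several concordant insertions and confirm them as individual mutants.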